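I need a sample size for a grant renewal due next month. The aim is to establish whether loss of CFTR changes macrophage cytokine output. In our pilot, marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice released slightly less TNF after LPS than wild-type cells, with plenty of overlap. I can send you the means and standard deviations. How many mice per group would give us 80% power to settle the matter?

Budget for a new pilot in mice without the FABP-hCFTR transgene, and base the calculation on that. Macrophages of your current strain express human CFTR despite its intestinal promoter. Your pilot difference therefore cannot be treated as the effect of losing CFTR, and no group size repairs that.

Propose transgene-free nulls and wild-type littermates. Name LysM-Cre deletion, with Cre-matched controls and measured deletion efficiency, as the fallback if obstruction costs too many animals. Make verification the first milestone: assay DNase-treated macrophage RNA for the disrupted mouse region and for human CFTR, with a positive control for each species and no-reverse-transcriptase controls. Then check protein with an antibody recognizing both.

For 80% power at a two-sided 5% level, you need roughly 16 × (SD/d)² mice per group, and slightly more if that number is small. Here SD is the between-mouse standard deviation and d is the smallest difference worth detecting.

Present the existing pilot as coming from cells that lack mouse Cftr but probably express human CFTR, whose functional effect remains uncertain.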